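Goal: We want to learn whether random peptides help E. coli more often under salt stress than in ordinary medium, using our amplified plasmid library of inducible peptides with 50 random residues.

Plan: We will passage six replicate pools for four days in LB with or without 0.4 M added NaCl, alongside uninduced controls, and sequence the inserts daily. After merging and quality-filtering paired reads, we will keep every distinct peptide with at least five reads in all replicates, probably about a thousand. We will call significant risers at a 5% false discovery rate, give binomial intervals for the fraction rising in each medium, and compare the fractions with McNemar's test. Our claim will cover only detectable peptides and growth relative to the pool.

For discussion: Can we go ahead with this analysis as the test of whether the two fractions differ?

McNemar's test suits the same peptides being scored in two media, but both it and the binomial intervals treat each peptide as an independent draw from random sequence space. That makes it important to know what our thousand distinct sequences really are.

Each insert has 150 random bases. If PCR and sequencing leave about one error per thousand bases after filtering, roughly one read in seven will be wrong somewhere. Any particular substitution would appear about once per 3,000 reads of its parent, so a clone with 30,000 reads could produce hundreds of variants at around ten reads each. Our library has been amplified and will then compete for four days, so clones that abundant are plausible in a run of a few million reads. Even with a lower error rate, the leading clones could supply a large share of our list.

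Requiring five reads in all replicates removes sporadic errors, but these variants would recur because the same abundant parent is in every pool. Merging pairs cannot correct PCR errors or mutations already in the plasmids. The variants should also rise and fall with their parent, so one clone that thrives in salt could be counted as a hundred peptides rising only in salt. That would distort the fractions, narrow the intervals and potentially give a tiny P value from a single biological event. The false discovery correction would not help, since those counts really do rise.

Other worries are smaller. Our claim already allows for growth being relative to the pool and for rare clones going unseen, and the uninduced controls help separate expression effects from background differences between clones. There is also almost no danger of confusing independent clones with error variants. Unrelated inserts should differ at more than a hundred bases, while a variant will usually differ from its parent at one or two.

We can be quite confident that the risk is real, although its size depends on our depth and how uneven the library is. We should keep the experiment but change the unit of analysis before testing. We will cluster the nucleotide sequences across all samples into families differing by only a few bases, sum the reads within each family, and then apply the read threshold, call risers and run McNemar's test on those families. If far fewer than a thousand remain, the wider intervals will reflect what we actually sampled.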